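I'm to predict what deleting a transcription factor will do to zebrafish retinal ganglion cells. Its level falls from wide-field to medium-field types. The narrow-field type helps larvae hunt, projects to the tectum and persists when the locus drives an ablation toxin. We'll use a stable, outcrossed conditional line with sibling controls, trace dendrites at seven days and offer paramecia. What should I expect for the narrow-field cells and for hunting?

Most people would ask about stray editing mutations, but outcrossing and sibling controls largely take care of those.

What bothers me is that I was about to write "no effect" with no measurement of expression in these cells, only their failure to die. When a signal depends on something over and above the event I care about, silence is ambiguous. I've read of the imaging version: a protein moves to mitochondria but parks next to them, and a score that needs overlapping pixels misses the move.

For me the event is transcription, and the extra is accumulating a fatal amount of toxin. Narrow-field cells could manage the first alone. I'd then underpredict the phenotype, and a simple check that larvae eat would seem to prove me right.

Mouse retina shows that survivors can depend on the gene. M1 cells sit at the bottom of the Brn3b gradient, yet deletion shrinks them as it does the others, and entrainment becomes less robust. I can borrow that direction as a hypothesis, though not its size.

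So I'll label narrow-field cells in controls and measure fluorescent in situ intensity minus background, with knockout retina for specificity. If there's transcript, my prediction is even smaller, simpler arbors and clumsier hunting. I'll match retinal regions, count cells to separate loss from change, and score captures per strike.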